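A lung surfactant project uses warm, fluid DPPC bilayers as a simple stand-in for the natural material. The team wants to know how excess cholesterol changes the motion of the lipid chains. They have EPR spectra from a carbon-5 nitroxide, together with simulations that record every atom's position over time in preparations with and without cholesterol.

A chain segment wobbles within a restricted range. Represent it by a unit axis u, the cross product direction of its two C–H bonds, or of the nitroxide's two N–C bonds. Its orientational memory is C(t) = ⟨[3(u(0)·u(t))² − 1]/2⟩, averaged over molecules and starting times.

Initially C equals one. Confinement preserves some memory, leaving a plateau S², the squared order parameter. Letting the remainder decay through fast and slow motions gives

C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Integrating the bracket yields the effective time τ = wτ1 + (1 − w)τ2.

In a narrow cone of half-angle θ, τ scales as θ²/D, where D is the diffusion coefficient. Order fixes only θ. Holding D constant therefore predicts faster relaxation with cholesterol, but D can fall too. In simulated fluid DPPC these changes roughly cancel, leaving much higher order and similar τ. The nitroxide has its own dynamics and slows around twofold.

Hence fit S and τ separately for each species and composition, confirming each plateau. The cancellation is not guaranteed, and reports conflict, so test your surfactant model against NMR relaxation.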